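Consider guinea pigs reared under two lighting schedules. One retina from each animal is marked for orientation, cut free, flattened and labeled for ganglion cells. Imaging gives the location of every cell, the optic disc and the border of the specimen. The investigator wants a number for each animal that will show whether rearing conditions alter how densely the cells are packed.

Let an intact retina have area A and mean density D. Dissection removes a fraction f whose density is d. The slide then holds A(D − fd) cells on an area A(1 − f), so

measured density = (D − fd) / (1 − f) = D + f(D − d) / (1 − f).

At the sparse margin, d is below D. Density therefore rises while the count falls by Afd, with no counting error. Unequal f can separate biologically identical groups.

Since the lost tissue cannot be counted, we make the exclusion identical. Give each pixel a radius from the disc and an angle from the mark. Within successive thin rings, order pixels by angle, delete relief-cut gaps and center the resulting rows, keeping cells attached and holes missing. Call each disc-aligned mask Mᵢ, and define R as the intersection of all Mᵢ. Then compare

densityᵢ = (cells of animal i within R) / area(R).

Individual trimming now drops out, although nothing follows about tissue outside R. Present whole-mount values alongside. The argument assumes comparable eye size and shrinkage, so examine the borders of small specimens.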